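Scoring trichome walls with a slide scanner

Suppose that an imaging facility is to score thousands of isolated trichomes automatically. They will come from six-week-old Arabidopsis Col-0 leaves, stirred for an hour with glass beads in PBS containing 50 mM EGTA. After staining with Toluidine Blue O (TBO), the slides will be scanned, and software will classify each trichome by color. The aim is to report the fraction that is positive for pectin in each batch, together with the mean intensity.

A scanner records only the color that has developed by the time staining stops. Five minutes in TBO is enough for most trichomes released by brief vortexing, but leaves most stirred trichomes transparent or weakly stained. Given about an hour, both become pinkish purple. These are qualitative descriptions, so they supply no threshold for the software. They do mean that a short stain would have it label many trichomes negative even though they contain pectin.

The cause is unsettled. Vortexing might injure the wall and speed the entry of dye, or the long exposure to EGTA during stirring might alter the most accessible pectin.

The essential step is to stain the stirred trichomes for about an hour before scanning. Alongside them, treat a separate aliquot with Ruthenium Red. It gives a uniform red after either kind of release and so confirms the presence of pectin, though it may overlook partial depletion.

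Next, verify the behavior of the material at hand. Split a stirred suspension, vortex half with beads for 3 × 30 seconds, and scan aliquots of both halves after 5 and 60 minutes in TBO. If vortexing hastens the color, handling influences the stain and stainable material has outlasted the stirring.

Comparing mean intensities calls for a further step. Try staining every batch for 5, 30, 60 and 120 minutes, and select a time at which all have leveled off. Whether this puts batches on a common scale remains an open question, however precise the scanner is.

For the positive fraction, let the split sample settle the protocol. Color in both halves at 5 minutes permits the short stain. No color in either at 60 minutes calls for checking the dye and testing with Ruthenium Red before inferring loss. When the stirred half colors only at 60 minutes, stain every slide for an hour.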